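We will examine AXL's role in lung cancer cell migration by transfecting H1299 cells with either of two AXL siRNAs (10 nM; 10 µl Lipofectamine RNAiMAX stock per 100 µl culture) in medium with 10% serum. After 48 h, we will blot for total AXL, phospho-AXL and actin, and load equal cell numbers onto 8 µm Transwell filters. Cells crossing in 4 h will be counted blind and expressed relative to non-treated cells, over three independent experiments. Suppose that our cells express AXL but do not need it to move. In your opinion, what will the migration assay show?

Let's start with what each well receives. If AXL is dispensable, removing it should leave migration near 100%, provided the delivery is harmless. But our reference cells are untreated, so any effect of delivery gets counted as an effect of knockdown.

Could the siRNA itself slow them? At 10 nM, a large nonspecific effect is fairly unlikely, and two sequences give us reasonable protection against off-target silencing.

The lipid is another matter. A usual RNAiMAX dose is roughly 0.3 µl per 100 µl of culture. We are adding 10 µl of stock, about thirty times that, and cationic lipid can become toxic at just a few times the working dose. Serum will not reliably buffer such an excess. Over 48 hours, we expect membrane damage, rounding, detachment and considerable death. Loading equal numbers does not make the survivors healthy enough to attach and cross within four hours. Both siRNAs share this exposure, so their agreement would be falsely reassuring, and the blot could still show AXL falling relative to actin.

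We should therefore expect markedly fewer migrating cells with both siRNAs, falsely suggesting that AXL is needed, or possibly too few viable cells to assay. We should check whether the 10 µl was meant to be diluted complex, titrate the stock at around 0.1–0.3 µl per 100 µl, and confirm viability. We then compare against non-targeting siRNA at the same lipid dose, with a lipid-only control alongside. Under those conditions, AXL should fall while migration stays unchanged.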